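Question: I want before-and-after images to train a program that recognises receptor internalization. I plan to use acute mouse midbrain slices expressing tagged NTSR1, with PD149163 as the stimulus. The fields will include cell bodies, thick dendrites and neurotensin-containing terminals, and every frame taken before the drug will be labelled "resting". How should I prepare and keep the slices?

Best answer: Your labels assume that nothing stimulates the sample until you do, yet it contains its own stimulus. That tends to make "before" resemble "after". Structure prediction has a similar trap: a receptor modelled alone can tuck its own tail into the site for signalling partners, probably pushing the supposedly partner-free model toward an open shape.

Your unintended stimulus is probably neurotensin released during cutting. Healthy neurons can already have internalized NTSR1, so your program would learn to call partly stimulated cells resting.

Let the slices recover in the reversible antagonist SR48692 at 1 μM, for 30 minutes at 33 °C and then at room temperature until needed. Switch to drug-free ACSF at the microscope and collect your resting frames. Then apply 10 μM PD149163, which works despite any antagonist carried over, and image every 15 minutes for an hour. Some starting puncta will remain, so pair each stimulated image with its own baseline.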